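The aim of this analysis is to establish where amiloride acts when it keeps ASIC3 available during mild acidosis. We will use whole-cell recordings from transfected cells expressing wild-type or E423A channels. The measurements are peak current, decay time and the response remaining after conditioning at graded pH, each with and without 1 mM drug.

Each endpoint will be compared separately between −70 and +50 mV in matched solutions. The primary contrast will be the control-minus-drug desensitization midpoint at one voltage versus the other. We expect this shift to almost disappear as depolarization relieves block, while slowed decay persists, so decay will not serve as a proxy. That pattern would support, but not prove, a pore contribution. Loss of the shift in E423A will not be taken to identify an extracellular binding site, because the mutation may disrupt desensitization itself. Its drug-free midpoint will be examined first.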